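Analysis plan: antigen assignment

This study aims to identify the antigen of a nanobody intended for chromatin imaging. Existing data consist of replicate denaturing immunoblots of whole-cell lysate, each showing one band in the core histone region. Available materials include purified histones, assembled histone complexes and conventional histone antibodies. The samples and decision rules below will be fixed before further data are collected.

The primary comparison will be each natural pair against its own components. Testing individual histones alone would be inadequate, because comigrating subunits may reunite during blotting and let a strictly H2A–H2B-dependent nanobody produce one lysate band.

One membrane will carry lysate, each histone, both natural pairs (H2A–H2B and H3–H4), and all four combined. Each histone's load will be constant across purified samples, initially 0.5 µg. Separation and transfer will remain unchanged. Duplicate lysate and four-histone lanes will receive detection reagents only.

A reactive individual histone will be scored as sufficient for binding. A reactive pair with negative components will be scored as provisionally partner dependent. Reactivity confined to the full mixture will prompt omission of each histone in turn.

Because supporting evidence for this behavior is sparse, a final assignment will require two confirmations. Separately blotted subunits must gain signal after a partner overlay but not a buffer overlay. ELISA must show binding to the complex above an irrelevant nanobody control, with none to subunits whose coating has been verified. Modifications, variants and other proteins will take priority only if assembled complexes also fail.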